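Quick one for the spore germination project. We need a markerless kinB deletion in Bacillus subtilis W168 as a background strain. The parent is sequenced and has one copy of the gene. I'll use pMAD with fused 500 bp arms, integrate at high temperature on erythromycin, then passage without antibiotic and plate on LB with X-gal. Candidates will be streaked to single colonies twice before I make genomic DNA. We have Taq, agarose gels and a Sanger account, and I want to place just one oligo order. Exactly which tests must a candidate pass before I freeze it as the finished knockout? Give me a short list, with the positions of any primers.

A shortened PCR product across a locus proves a knockout provided that the gene had one copy and the excised DNA has been lost. The sequenced parent settles the first condition. With a suicide vector the second follows almost automatically, but pMAD replicates in Bacillus at permissive temperature, and the crossover that leaves a chromosomal deletion puts intact kinB on the departing plasmid. A perfect deletion band therefore does not itself show that the cell lacks kinB.

White, erythromycin-sensitive colonies exclude ordinary plasmid retention. They would miss a rearranged remnant or a displaced copy that had lost the markers. That is unlikely, but an internal primer pair tests gene absence directly for the price of two oligos in the same order. It also exposes residual wild-type cells, whose longer product competes poorly in the spanning reaction, although two rounds of streaking should already have removed them.

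The spanning primers must lie beyond the arms, since primers within them would also amplify the construct. The deletion product will be about 1.2 kb, comfortable for Taq and for Sanger reads from both ends. Taq errors are not a concern when the bulk product is sequenced. Those reads will also reveal cloning mutations in the arms, including any in neighboring kapB. A sporulation phenotype would add little, because KinA can mask the loss.

Order four primers: two about 100 bp outside the arms, and two amplifying about 300 bp within the deleted sequence. Freeze a candidate that is white and erythromycin-sensitive, gives only the deletion-sized outside product, has the designed sequence across both arms and the junction, and gives no internal product while parental DNA run alongside does. I would be highly confident in a clone passing all four.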